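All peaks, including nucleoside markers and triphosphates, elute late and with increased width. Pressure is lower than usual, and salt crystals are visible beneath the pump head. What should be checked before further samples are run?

Check for a leak at the pump head, most likely a worn piston seal. Lost flow explains both the low pressure and the late, wider peaks, and the crystals mark where buffer has escaped.

- Locate the leak. Rinse off the salt, dry the area, run the pump and touch a tissue to each joint. A wet fitting needs remaking, while seepage from behind the head points to the seal.
- Measure the flow. Collect eluent for five minutes with the column attached and compare the volume with that expected. On a binary system, test each pump.
- Replace the seal if it leaks. Flush out the buffer with water first, and inspect the piston, because a scored one will ruin the new seal. Follow the manufacturer's bedding-in procedure.
- If flow remains low or pressure pulses, purge trapped air, check the solvent inlet filters, then clean or replace the check valves.

Resume once the pump passes a leak test, pressure is back to normal and two or three standard injections match earlier retention times and widths. Rerun the affected samples, since altered flow changes peak areas too.

To prevent a repeat, keep the seal wash topped up, if fitted, and flush out salts with 5 to 10% methanol before shutdown or switching to strong organic solvent.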